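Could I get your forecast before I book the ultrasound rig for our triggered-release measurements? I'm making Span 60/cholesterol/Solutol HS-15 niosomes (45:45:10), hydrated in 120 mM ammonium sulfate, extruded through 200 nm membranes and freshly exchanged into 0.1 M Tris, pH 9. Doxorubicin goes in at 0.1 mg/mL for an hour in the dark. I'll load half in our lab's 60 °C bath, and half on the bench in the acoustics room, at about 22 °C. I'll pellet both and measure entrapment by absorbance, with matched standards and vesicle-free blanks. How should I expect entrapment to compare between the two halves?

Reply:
The usual reason to load at 60 °C is to take Span 60 above its chain-melting transition so that drug can cross. With 45% cholesterol, however, that transition is largely smoothed away, and Solutol should loosen the bilayer somewhat. At pH 9, much of your doxorubicin is also deprotonated at its amine and able to permeate. An hour on the bench should therefore allow appreciable loading, leaving heat less to improve than you might expect.

The buffer deserves more attention. Tris is itself a weak base, mostly uncharged at pH 9, and at 0.1 M it outnumbers your roughly 0.2 mM drug by several hundred to one. Any that enters consumes the internal protons needed to trap doxorubicin. Its hydroxyl groups slow its passage through a cool, ordered membrane, but heating should speed entry and erode the gradient. Warm Tris also drops to about pH 8.1, although the drug's own pKa falls too, so that shift alone is less damaging than it looks.

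Doxorubicin is also unstable in alkali, and an hour at 60 °C risks substantial decomposition even at the lowered pH. Darkness won't prevent that. Matched standards can compensate for colour changes, but they cannot restore drug destroyed before it loads. Precipitated free base could masquerade as entrapment on pelleting, though your vesicle-free blanks should expose it, so I wouldn't expect that to decide the comparison.

My forecast is that the 22 °C half will entrap at least as much as the heated half, and probably more. I'm moderately confident of the direction and much less so of the size, since an unusually tight membrane could still slow bench loading. Take your reading from the dissolved pellets, because drug lost to decomposition could be counted as entrapped if you rely on the supernatant alone. I'd book the rig expecting to use the batch loaded at room temperature.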